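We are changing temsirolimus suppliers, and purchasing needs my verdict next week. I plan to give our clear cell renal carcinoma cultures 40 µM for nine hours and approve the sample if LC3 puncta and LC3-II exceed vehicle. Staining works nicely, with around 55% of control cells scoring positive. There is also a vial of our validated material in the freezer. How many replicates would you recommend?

Spend at least three independent runs on the validated vial before fixing that rule. Your baseline suggests rapid autophagy, and in such cells working temsirolimus can clear autophagosomes faster than it adds them. You may well see fewer puncta and less LC3-II by nine hours. The evidence is not broad, so let those runs define both direction and acceptable range. Include 40 µM chloroquine alone and with drug. If the validated material lowers LC3, approve the sample only for a matching drop that chloroquine prevents, together with phospho-S6 loss without chloroquine.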